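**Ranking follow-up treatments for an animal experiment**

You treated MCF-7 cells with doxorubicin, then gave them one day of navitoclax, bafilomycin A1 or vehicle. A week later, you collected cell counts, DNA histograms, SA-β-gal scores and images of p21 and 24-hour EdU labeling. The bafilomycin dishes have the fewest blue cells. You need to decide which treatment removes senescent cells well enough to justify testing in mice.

Remove SA-β-gal from your senescence definition before ranking anything. Bafilomycin can leave this lysosomal stain nearly blank a week after washout, making surviving cells appear eliminated. Instead, score EdU-negative cells whose size and p21 exceed the untreated 95th percentiles, and separately score cells with DNA above 4C. Multiply each fraction by the dish's cell count. Rank treatments by arrested cells remaining, using ploidy as support, and confirm killing with a death assay. Evidence across cell lines is thin, so check that your imaging score roughly matches staining in the doxorubicin-plus-vehicle dishes.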